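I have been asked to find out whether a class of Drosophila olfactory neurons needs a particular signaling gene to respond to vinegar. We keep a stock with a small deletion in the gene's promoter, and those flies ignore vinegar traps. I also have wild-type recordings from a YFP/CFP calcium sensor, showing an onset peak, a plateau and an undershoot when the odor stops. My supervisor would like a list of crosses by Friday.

The trap result tells me that behavior is broken, but these neurons might still make some of the protein. I need a true null carrying the same sensor, imaged beside our promoter stock.

Worm AFD neurons are my warning. Their late calcium rise in CO2 grows in the promoter mutant tax-2(p694) and disappears in the null tax-2(ot25), although both retain some response. That null also weakens the gcy-8 promoter, dimming sensors it drives. I don't know whether either problem applies to our flies, so I'll check my driver and measure resting brightness. I'll keep and genotype faint flies, sequence both alleles, and match any longer exposures in wild-type controls.

A single average could hide a lost plateau. I'll therefore calculate (Rf − R0)/R0 separately for peak, plateau and undershoot, with R0 the ratio before the relevant odor switch and Rf the ratio during that phase. Wild-type traces will set my windows.

I'll judge requirement from the null, provided a normal response would clear its noise. Shared defects will be my firmest findings, and disagreements will call for rescue in these neurons.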